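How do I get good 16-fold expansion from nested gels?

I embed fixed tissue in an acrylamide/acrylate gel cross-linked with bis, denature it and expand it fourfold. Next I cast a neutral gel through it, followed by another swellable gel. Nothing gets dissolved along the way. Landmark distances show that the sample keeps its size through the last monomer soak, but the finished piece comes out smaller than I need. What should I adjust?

Most people would lower the bis first, but that can leave a fragile gel, and it overlooks another possible cause. Some bis molecules react at just one end, so a set gel still carries vinyl groups. Your next gel can polymerize into these, tying together networks that need to rearrange as they swell. The groups are covalently attached, so rinsing won't help.

Use them up before more monomer arrives:

1. Gently agitate the expanded first gel for 2.5 hours at 37 °C in pure water containing 0.2% ammonium persulfate and 0.2% TEMED. Include no monomer.
2. Wash in water for 30 minutes at 37 °C and 30 minutes at room temperature, or leftover initiator may set the next solution early.
3. Cast the neutral gel, then repeat both steps, since it brings fresh vinyl groups.
4. Cast the last gel and expand.

The size of the gain is not well established, and some recipes manage without this treatment. Compare scale and distortion in treated and untreated adjacent slices, and check that your labels survive.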